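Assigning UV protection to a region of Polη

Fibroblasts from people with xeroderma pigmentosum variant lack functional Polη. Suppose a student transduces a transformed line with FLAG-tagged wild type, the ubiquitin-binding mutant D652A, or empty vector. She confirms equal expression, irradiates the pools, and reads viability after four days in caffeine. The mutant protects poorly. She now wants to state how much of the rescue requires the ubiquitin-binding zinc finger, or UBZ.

She first needs cells expressing Polη without the domain. UBZ point mutants can accumulate poorly on chromatin and protect far less than such a truncation, exaggerating the need for ubiquitin binding.

She should add residues 1–511 with a C-terminal nuclear localization signal, plus a full-length PIP2 mutant to control for the deleted PCNA-binding box. To expose redundancy, she should also compare a full-length PIP1/PIP2/PIP3 mutant with the truncation mutated in PIP1 and PIP3. Poorer rescue by the latter supports a UBZ contribution.

Each pool, with and without UV, undergoes mild detergent extraction and micrococcal nuclease digestion, followed by blotting of whole-cell, soluble, chromatin and insoluble fractions. Rescue lost is (wild type − construct)/(wild type − vector), using doses leaving 37% survival.

If D652A is depleted from chromatin and underperforms the truncation, the truncation versus the PIP2 mutant supplies the estimate, and a partial contribution is expected. Agreement with normal loading supports the simpler reading. The truncation also loses RAD18-binding, REV1-binding and regulatory sites, so the estimate is approximate.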